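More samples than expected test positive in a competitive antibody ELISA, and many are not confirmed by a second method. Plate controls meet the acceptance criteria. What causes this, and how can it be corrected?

Most likely the cut-off doesn't suit your population, or the samples block nonspecifically. Kit controls reveal neither. Check these in order:

- If unconfirmed positives cluster near the cut-off, reset it using 50 to 100 local negatives and some confirmed weak positives.
- If the kit isn't validated for your species, the serum may be too concentrated and block nonspecifically. Titrate those same panels twofold, and dilute further only if that removes false positives without losing true ones.
- If samples are haemolysed, lipaemic or contaminated, spin and retest, or resample. Keep sample type and heat treatment consistent.
- If they are strong and repeatable, test for cross-reacting antibodies to related agents.
- If they follow loading order, transfer from a preparation plate by multichannel to equalise incubation.
- If the second method is less sensitive, they may be real, which a third method or later bleed can settle.

Start by retesting ten discordant samples in serial dilution beside known positives and negatives. If the problem persists, report only confirmed positives, especially at low prevalence.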